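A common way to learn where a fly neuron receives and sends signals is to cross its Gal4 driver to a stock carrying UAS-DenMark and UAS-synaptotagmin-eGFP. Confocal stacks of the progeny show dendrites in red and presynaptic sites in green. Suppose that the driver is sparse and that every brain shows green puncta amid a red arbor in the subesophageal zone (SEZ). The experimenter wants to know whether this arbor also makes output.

Observed green equals driver-dependent signal plus background, and this reporter may add SEZ background without Gal4. Sparse drivers cannot remove that term, and replicates merely repeat it. Removing Gal4 isolates it, so cross the same stock to driverless flies, then stain and image both groups identically. Count only puncta that follow the neuron's branches in single sections and clearly exceed the control range at that location. Until then, mention the puncta but leave local output unproven. Evidence for this artifact is thin, and blank controls dismiss it for your stock.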